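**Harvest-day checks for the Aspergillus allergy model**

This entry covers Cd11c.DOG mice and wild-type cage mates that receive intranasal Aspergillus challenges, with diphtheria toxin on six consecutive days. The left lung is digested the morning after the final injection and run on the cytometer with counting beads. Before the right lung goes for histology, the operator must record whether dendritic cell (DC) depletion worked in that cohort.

1. Never reject a cohort because MHCII+CD11c+ or CD11b+ DC counts have held steady. Inflammatory DCs can outnumber their counterparts in controls and fill the whole gap left by conventional DCs.
2. Stain for XCR1, CD11b, Mgl2, CD26 and CD64. Identify macrophages by multiple markers, because CD64 alone also catches inflammatory DCs.
3. Count XCR1+ cDC1s, CD26-high Mgl2+ cDC2s and CD26-low CD64+ inflammatory DCs separately. Draw gates on challenged cage mates, since inflammatory DCs can be dimly Mgl2+.
4. Enter 1 − (mean transgenic count / mean cage mate count) for every subset. Losses of cDC1s and Mgl2+ cDC2s determine the verdict, because these gates leave out the expanding cells.
5. Inspect plasmacytoid DCs and alveolar macrophages, which are also sensitive. If they and cDC1s remain, suspect the dosing.
6. Reconcile the change in total DCs with the summed subset changes, counting unclassified cells too. This reveals any offset in your cohort. It has been established only for this strain and model at one time point, so recheck whenever the schedule changes.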